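Detection often depends on one small feature, which can survive a treatment that wrecks much around it. In RNA biochemistry, the detergent Empigen is used to remove indirectly bound proteins from RNA. The exon junction complex, however, is locked around the strand, so capturing even a subunit that is held indirectly still recovers the RNA.

Vesicle assays offer another example. They count objects displaying two membrane proteins, and adding Tween-20 to break up the vesicles can increase the reading, probably because several pieces of each still display both. In neither case does the expected destruction silence the assay.

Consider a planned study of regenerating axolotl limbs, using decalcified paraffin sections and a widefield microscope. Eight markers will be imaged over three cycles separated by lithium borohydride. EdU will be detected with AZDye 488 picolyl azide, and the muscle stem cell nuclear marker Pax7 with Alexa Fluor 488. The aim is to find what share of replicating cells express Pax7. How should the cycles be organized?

The treatment being trusted is now borohydride, and the counterpart of the locked complex or membrane fragment is whichever green label comes first. The analogy cannot say which dye will resist. That is a particular fact, with no established mechanism: in mouse paraffin tissue, clicked AZDye 488 remains bright after repeated treatment, while Alexa Fluor 488 on antibodies bleaches. Should axolotl tissue agree, clicking first would make nearly every replicating cell resemble a muscle stem cell.

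Pax7 therefore belongs in the opening cycle. Image it, apply 1 mg/mL lithium borohydride for 15 minutes, and confirm its disappearance at the next cycle's settings. Then click for 30 minutes, a reaction that prior bleaching does not noticeably impair in mouse tissue. Assign all later markers to other channels, releasing green only if matched images before and after bleaching show that EdU falls to background in this preparation.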